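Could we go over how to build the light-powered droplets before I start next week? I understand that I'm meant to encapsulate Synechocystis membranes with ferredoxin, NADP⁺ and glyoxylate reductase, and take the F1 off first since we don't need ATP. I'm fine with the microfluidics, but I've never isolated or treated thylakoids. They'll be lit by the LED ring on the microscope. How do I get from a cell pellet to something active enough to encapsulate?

I'd bead-beat the cells, then strip F1 with a brief EDTA wash, leaving Fo open to leak protons. Work cold, in dim light.

Resuspend the pellet from a litre of mid-log culture in 5 mL of 50 mM MES (pH 6.5), 10 mM MgCl₂, 5 mM CaCl₂ and 25% glycerol. Beat with 0.1 mm beads for six 30-second bursts, icing between them. Clear at 3,000 g for five minutes, then pellet at 40,000 g for 30 minutes.

Save some untreated membranes. Rinse the rest in low-salt buffer without magnesium or calcium, then incubate for ten minutes in 1 mM EDTA, 2 mM Tricine (pH 7.8), at 0.1 mg chlorophyll/mL. Pellet and return to the original buffer. Stripping can damage photosystem II, so compare oxygen evolution before and after in saturating light.

Before making droplets, test in bulk at pH 7.5 with 10 µg chlorophyll/mL, 5 µM ferredoxin and 0.5 mM NADP⁺. Add about 0.5 µM ferredoxin-NADP⁺ reductase and 5 µM cytochrome c6, since both wash out. Absorbance at 340 nm should rise under your LED ring, then fall with glyoxylate and its reductase. If gramicidin doesn't accelerate an active prep in bright light, it's uncoupled.

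EDTA also removes phycobilisomes, the light-harvesting antennae, which can cancel much of the gain in modest light. If your LEDs can't saturate the rate, incubate the washed membranes with purified phycobilisomes (about 3.6 µg phycocyanin per µg chlorophyll) for 20 minutes in darkness at room temperature, then pellet.

If rates are still poor, try ascorbate/DCPIP, which bypasses photosystem II. Test the untreated membranes too, as they may already be leaky enough.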